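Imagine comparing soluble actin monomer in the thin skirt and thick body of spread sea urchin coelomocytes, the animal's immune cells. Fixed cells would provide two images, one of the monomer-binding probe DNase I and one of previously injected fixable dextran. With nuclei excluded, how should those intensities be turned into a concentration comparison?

Dividing DNase I by dextran cancels thickness but counts unextractable staining as soluble. Cultured Aplysia growth cones extracted alive lose most peripheral staining and proportionally less centrally. Coelomocytes, if similar, would give biased comparisons.

Write staining as S = thickness × (soluble + retained). Sister cells detergent-extracted before fixation, with filaments stabilized, estimate E = thickness × retained. With matched imaging and background subtracted, each region's extractable signal is S(1 − f), where f = E/S.

Small or equal fractions therefore preserve the plain ratio comparison. Otherwise, report them and check longer extraction and mitochondrial overlap before correcting.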